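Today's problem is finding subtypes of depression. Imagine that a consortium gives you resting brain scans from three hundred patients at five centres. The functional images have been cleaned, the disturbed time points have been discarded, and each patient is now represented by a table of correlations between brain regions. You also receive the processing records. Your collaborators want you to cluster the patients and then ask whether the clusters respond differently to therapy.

A clustering algorithm will happily give you a subtype made of people who lost much of their scan. You might answer that connectivity is unrelated to mean framewise displacement. But which frames went into that mean? Only the ones you kept. It cannot tell you whether a tenth or a half went missing.

So ask three questions before clustering. Does connectivity vary with mean displacement? Does it vary with the number of frames scrubbed? Does it vary with the proportion retained? Taking one centre at a time, correlate every connection with each quantity across patients. Scramble which patient owns which value, many times over, to see what chance produces. Then integrate the minimum of the real and chance densities. By convention, you want more than 0.95 each time.

Suppose motion passes and retention fails. You have more work to do. Reconsider the denoising, remove unusable scans and extreme outliers, and ask all three questions again. If passing would cost many patients, change the cleaning instead. Cluster only once those choices are fixed, remembering that individual connections may still be affected.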